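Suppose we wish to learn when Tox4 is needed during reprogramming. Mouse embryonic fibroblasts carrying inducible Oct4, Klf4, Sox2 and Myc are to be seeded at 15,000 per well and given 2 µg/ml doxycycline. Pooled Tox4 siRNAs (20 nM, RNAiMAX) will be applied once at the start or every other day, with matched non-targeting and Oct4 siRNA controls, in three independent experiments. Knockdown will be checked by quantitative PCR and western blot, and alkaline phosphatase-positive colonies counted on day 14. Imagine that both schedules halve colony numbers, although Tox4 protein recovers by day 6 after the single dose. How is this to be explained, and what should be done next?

A transient knockdown can leave a lasting deficit because reprogramming proceeds through ordered steps. During the first days, cells must proliferate, suppress fibroblast genes and begin acquiring epithelial character. Cells that miss or delay those steps may not form colonies by day 14, even after Tox4 returns. The absence of any further loss with repeated dosing suggests that the sensitive period is early, provided the western blots confirm sustained depletion in that arm.

The pool could also silence unintended transcripts, which neither a non-targeting control nor confirmation of Tox4 loss excludes. To explain the result, those effects would have to account for most of a twofold reduction. That is possible in so sensitive an assay, but pooling at 20 nM total dilutes each sequence's particular off-target effects, and nothing in the pattern specifically points to them. This warrants ordinary validation before naming Tox4 definitively, without displacing the leading explanation.

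Early depletion might also reduce growth or survival, leaving fewer cells able to found colonies. One lost doubling could be enough, so this matters for mechanism, although it would still be an early effect. General transfection toxicity is already covered by the matched controls.

The likeliest reading is that Tox4 supports an early step, within roughly the first six days, and that later recovery does not make up the loss by day 14. The next experiment is to start knockdown on days 0, 3, 6 and 9, verifying depletion each time. Early treatment should reduce colonies, while late treatment should do little. Two individual siRNAs and rescue with siRNA-resistant Tox4 should be included to establish specificity. Early cell counts, with and without doxycycline, would separate a growth defect from impaired fate change, and later scoring of Nanog-positive, doxycycline-independent colonies would distinguish a delay from a lasting loss of reprogramming.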